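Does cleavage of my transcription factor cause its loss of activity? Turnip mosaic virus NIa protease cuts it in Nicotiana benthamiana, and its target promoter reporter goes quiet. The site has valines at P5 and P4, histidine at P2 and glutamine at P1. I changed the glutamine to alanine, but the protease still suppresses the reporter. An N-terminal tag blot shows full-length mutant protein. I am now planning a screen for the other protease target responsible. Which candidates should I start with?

Make a P2/P1 double alanine mutant and repeat the reporter assay before screening. Your single mutant may still be cut. Move the cut one residue upstream, and the P5 valine becomes P4 while your new alanine becomes P1′. Both suit NIa, which occasionally tolerates an unusual P1 such as histidine.

Write out P8 to P3′ and slide the cut one and two residues each way. Flag any register with valine at P4 and alanine, serine, glycine or threonine at P1′. Repeat this for the double mutant.

Then tag wild type and both mutants at both ends, and compare them with active and inactive protease. Look for fragments, because full-length protein can survive partial cleavage and one fragment may barely accumulate. Confirm that the double mutant still activates the promoter.

Evidence for this escape and its remedy is thin, and the shifted cut is inferred, so let your blot decide. If a mutant yields no fragments and is still suppressed, searching for another target becomes reasonable.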